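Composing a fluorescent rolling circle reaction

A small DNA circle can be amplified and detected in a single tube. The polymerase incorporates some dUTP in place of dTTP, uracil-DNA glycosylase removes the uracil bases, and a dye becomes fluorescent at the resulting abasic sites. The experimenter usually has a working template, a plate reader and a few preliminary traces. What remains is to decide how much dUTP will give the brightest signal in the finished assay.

Decide when the assay will be read, and compare mixtures at that time. The best dUTP fraction, f = dUTP/(dUTP + dTTP), reverses as the reaction proceeds. High fractions lead for roughly 100 minutes, but those below about 2% are brighter after long incubation. A brief pilot can thus suggest a fraction 25 or more times too high for overnight work.

1. Set a starting estimate. Use about 1% for several hours or longer, and 50–100% for an hour or less.
2. Prepare a series of 0, 0.5, 1, 2, 10 and 100%. Keep dUTP plus dTTP at 1 mM, with 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.
3. Compare sites with dye. Possible sites equal about f times the dUTP plus dTTP consumed. If the whole 1 mM is used, sites exceed 50 µM dye above 5%, and further uracil cannot add labels. This calculation is only a stoichiometric guide.
4. Record fluorescence through the intended readout time, subtract the 0% trace, and rank the final values. Close agreement among early replicates says nothing about later crossings.
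5. Look for low-fraction curves that keep climbing while high-fraction curves level off. If 0.5% wins, extend the series downward. Then replicate the best fraction and those on either side.

Label spacing is the likely cause of the reversal. Abundant uracil creates sites quickly, but neighboring dyes quench one another and weaken the duplex in which they shine best. This account is unproven, and dye exhaustion or impaired synthesis may contribute.

The figures of 1% and 100 minutes rest on narrow evidence, so measure the advantage yourself and titrate again whenever the template, enzyme, dye or nucleotide concentration changes. Reactions with limited synthesis, such as short primer extensions or brief nick translations, still favor high fractions.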